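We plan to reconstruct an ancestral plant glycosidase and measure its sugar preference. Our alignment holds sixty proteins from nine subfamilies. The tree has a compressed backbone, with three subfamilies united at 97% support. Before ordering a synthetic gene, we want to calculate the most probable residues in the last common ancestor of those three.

The reconstruction assumes that these three have an exclusive ancestor, so consider how else they could come together.

A lineage with rate r leaves a site untouched over time t with probability about exp(−rt). Two independent lineages both do so with probability exp(−(r₁ + r₂)t), which is greatest for the slowest pair, whatever their kinship. Short internodes contribute few shared innovations, while fast lineages acquire coincidental matches. An imperfect model may therefore join the fast lineages and leave the slow ones together. More sites can reinforce this bias, and high support cannot exclude it.

It follows that you should ask whether divergence, measured without the tree, predicts your group.

1. Composition can also create matches, so test each sequence against the mean by chi-square. Passing says nothing about rates.
2. Fast lineages alter conserved sites more often, so count unique substitutions in columns invariant except in one or two sequences. Count two only when clearly independent.
3. Noise resembles extreme divergence, so generate 100 random sequences with the alignment's length and average frequencies. Add each separately, run parsimony with 20 random addition orders, and log attachments, including stems.
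4. The strongest attractors hide the rest, making repetition crucial. Remove anything receiving at least 5% and rerun, for around four rounds. Compare ranks once chance attachment approaches that level.
5. Near relatives share changes, so repeat both measures using each remaining subfamily's slowest protein. Count only single unique substitutions, retaining a few outsiders to define conserved columns. Reestimate likelihood lengths and compare terminals with internodes. Even twofold contrasts between terminals may matter when internodes are much shorter.
6. Common constraints also preserve common residues, so map known functional differences.

If the three stay slowest, especially with the next slowest as sister, or function predicts them, the node is indistinguishable from artifact. These lightly tested heuristics cannot refute it, so seek shared indels or intron positions before ordering. If the group cuts across both patterns and survives model and sampling checks, reconstruct provisionally.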